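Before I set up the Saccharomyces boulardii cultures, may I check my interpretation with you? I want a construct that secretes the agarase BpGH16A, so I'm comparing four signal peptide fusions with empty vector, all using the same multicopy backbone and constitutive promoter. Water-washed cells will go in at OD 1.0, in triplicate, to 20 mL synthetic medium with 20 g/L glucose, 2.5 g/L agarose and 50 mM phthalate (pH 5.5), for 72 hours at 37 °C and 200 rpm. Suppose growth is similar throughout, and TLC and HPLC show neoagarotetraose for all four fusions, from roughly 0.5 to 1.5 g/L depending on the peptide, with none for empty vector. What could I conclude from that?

The product can be traced from enzyme made in the cell to the final HPLC peak. Agarose cannot enter yeast, so it must meet the enzyme outside the plasma membrane. Its absence of breakdown with empty vector excludes host enzymes and the medium as sources of neoagarotetraose. The yeast is not expected to consume this sugar, so it should accumulate.

The enzyme could, however, escape through lysis, which empty vector cannot reveal. Little enzyme is needed over 72 hours, so leakage could contribute some product. To explain the ranking, though, the fusions would need roughly threefold differences in lysis or in active enzyme retained inside. Similar growth argues against large differences in death, washing removes enzyme released in the preculture, and buffered glucose medium at 37 °C suits this yeast, whose wall also slows protein release after death. Since every fusion carries a signal directing it into the secretory pathway, secretion is the likelier main source. Some enzyme may remain associated with the wall, but that still represents export.

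The last step, from enzyme to product, is not linear. A yield of 1.5 g/L represents roughly 60% of the agarose, with the remainder potentially left as gelled polymer, longer oligosaccharides or neoagarobiose. Substrate depletion could therefore compress differences between the best constructs, but is unlikely to reverse a threefold gap.

The reasonable conclusion is that all four fusions yield active extracellular BpGH16A, most likely by secretion, and that the peptide giving about 1.5 g/L is the best choice under these conditions. The ranking reflects expression, folding and export together, so it does not mean exactly threefold greater secretion efficiency. A construct without a signal peptide would be needed to quantify the leakage background, but not to choose the best producer.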